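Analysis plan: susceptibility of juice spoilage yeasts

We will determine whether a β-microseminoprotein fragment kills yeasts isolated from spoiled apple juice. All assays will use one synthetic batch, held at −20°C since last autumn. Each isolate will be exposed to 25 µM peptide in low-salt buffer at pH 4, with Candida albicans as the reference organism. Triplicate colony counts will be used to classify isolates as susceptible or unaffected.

The primary outcome will be percent killing with equimolar EDTA: 100 × (1 − A/B). Here A is the count after peptide premixed with 25 µM EDTA, and B is the count after EDTA alone, which accounts for chelator toxicity.

Peptide versus buffer will be secondary. Frozen stocks can lose activity reversibly, probably by binding trace calcium, so that comparison could misclassify susceptible isolates even without added calcium.

An isolate will be called unaffected only if it survives the mixture while the reference is killed. Rescue is unverified in these yeasts, so we will report both comparisons.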